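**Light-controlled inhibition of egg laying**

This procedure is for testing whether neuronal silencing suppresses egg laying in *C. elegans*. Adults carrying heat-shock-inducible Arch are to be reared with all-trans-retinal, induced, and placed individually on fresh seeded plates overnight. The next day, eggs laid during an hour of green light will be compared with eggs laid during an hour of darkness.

1. Seed the individual plates with bacteria containing 500 µM retinal. Arch's paralysis response, normally seen in about 90% of worms, disappears if supplementation ends within three hours of induction.
2. Count eggs 12–24 hours after heat shock, because the response develops slowly.
3. Postpone any move to plain plates until hour 24, when withdrawal is tolerated for paralysis.
4. Compare that schedule with continuously fed siblings before accepting unchanged laying, since this assay may behave differently. Unless they match, run the counts on retinal plates.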